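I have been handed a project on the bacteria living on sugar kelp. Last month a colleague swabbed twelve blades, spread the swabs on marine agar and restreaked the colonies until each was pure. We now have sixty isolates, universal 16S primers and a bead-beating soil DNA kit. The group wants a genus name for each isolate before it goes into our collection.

Do I need to worry about chloroplast reads? They arise when DNA comes directly from seaweed, because swabbing damages host cells and universal primers amplify the released chloroplast DNA. For that job I would use a detergent–enzyme wash, spin out the debris and extract the pelleted bacteria without beads. But my material is pure, restreaked colonies, so any kelp contents stayed behind on the first plate. The soil kit is fine. I will extract each isolate alongside a blank, amplify the gene, send it for Sanger sequencing and assign genera against a reference database.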